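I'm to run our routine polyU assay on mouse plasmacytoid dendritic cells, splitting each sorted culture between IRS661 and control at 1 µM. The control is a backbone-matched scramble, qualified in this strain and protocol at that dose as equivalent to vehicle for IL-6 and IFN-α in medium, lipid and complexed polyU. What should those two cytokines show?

Variable sort purity comes to mind first, but both arms share each preparation.

I am measuring against a stand-in, though, and a stand-in with its own activity falsifies the difference. The "inactive" compound PIR3.5, for example, inexplicably kills some leukaemia cells better than the inhibitor it controls for. Here the known offender is the conventional 15-mer, which can stimulate these cells and make IL-6 inhibition look too large.

That error requires a control that departs from vehicle. Mine is a different oligo, and matches vehicle on both readouts, with and without agonist, under exactly my conditions.

I expect IRS661 to lower both cytokines, and can take the drop as real inhibition. I'll follow the protocol and calculate it as usual.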